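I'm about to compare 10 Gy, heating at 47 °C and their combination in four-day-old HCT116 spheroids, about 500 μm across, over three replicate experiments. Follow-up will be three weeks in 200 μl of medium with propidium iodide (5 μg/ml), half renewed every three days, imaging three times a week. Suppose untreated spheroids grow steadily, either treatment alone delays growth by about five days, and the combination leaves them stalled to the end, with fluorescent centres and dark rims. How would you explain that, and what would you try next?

I start with what propidium iodide staining relies on. It is ordinarily a brief test on separate cells, where dye reaches everything and intact membranes exclude it. Could three weeks of exposure slow growth? At roughly 7.5 μM, little should reach the DNA of intact cells, and the untreated spheroids grow steadily in it. Heat might briefly let some in, but the heated spheroids recover too. The dye would need a large effect confined to the combination, which I think unlikely.

Next I ask what changes in a thick ball of cells. At 500 μm and beyond, HCT116 spheroids commonly develop necrotic centres through limited oxygen and nutrients, so I'd expect bright cores in controls too and wouldn't read them as selective killing by treatment. The rim has the best access to dye, so its darkness credibly indicates intact membranes. It doesn't establish the ability to divide, since irradiated cells can stay intact long after losing that, and dead surface cells can be shed and removed at feeding.

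My likeliest explanation is therefore a dead core surrounded by living cells that are mostly arrested, or dividing too unsuccessfully to produce net growth. Heat damages proteins, impairs repair of radiation-induced DNA breaks and can kill hypoxic cells that resist radiation. Either treatment alone leaves enough proliferating cells to repopulate, while together they leave too few. A three-week stall exceeds the roughly ten days expected from adding the delays, though that alone proves neither synergy in cell killing nor sterilization.

I'd run it as planned, then dissociate spheroids from each arm for colony formation and transfer intact stalled ones to adherent wells in dye-free medium to watch for late outgrowth. EdU, p21 and cleaved caspase-3 staining of sections would distinguish arrest from division balanced by death. I'd expect little EdU uptake and far fewer colonies after the combination.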